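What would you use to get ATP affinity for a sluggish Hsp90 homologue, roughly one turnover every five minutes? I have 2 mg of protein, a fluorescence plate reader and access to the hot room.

I'd use a competition binding assay in the plate reader if it can measure polarisation, but with an unfamiliar homologue I'd first get the ATP Km by a radioactive ATPase assay. At 0.2 per minute, hydrolysis is probably far slower than ATP dissociation, so Km should approximate Kd, and that may be all you need. Hsp90s typically bind ATP at tens to hundreds of micromolar, which makes filter binding unreliable and calorimetry expensive in protein.

Use 2 µM protein in 20 µL of 40 mM HEPES at pH 7.5, 100 mM KCl and 5 mM MgCl2. Run eight to ten ATP concentrations from 20 µM to 2 mM, each spiked with gamma-32P ATP. Quench five aliquots per reaction, keeping conversion below about 15%, which means sampling over tens of minutes at the bottom and several hours at the top. Separate on PEI cellulose in 0.5 M LiCl with 1 M formic acid, subtract a blank without protein, and fit the initial rates to a hyperbola. Triplicates will use only about 0.1 mg.

Run a parallel series with 50 to 100 µM radicicol and fit the inhibitor-sensitive activity, because even a trace of contaminating ATPase can outrun Hsp90. If little is inhibited, check whether the activity follows your protein through gel filtration, since some homologues are resistant.

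For an independent binding constant, titrate protein into about 5 nM fluorescent geldanamycin and read polarisation once the signal is stable. Choose a protein concentration giving 50 to 70% binding, compete with MgATP up to 5 mM, and fit a competition model that allows for depletion. Include pyruvate kinase and phosphoenolpyruvate, because ADP usually binds more tightly than ATP and will distort the result as it accumulates.

If the probe won't bind or your reader lacks polarisation, try tryptophan FRET to mant-ADP and compete with ATP, reading promptly and leaving out the regenerating system.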